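Lagged information scores are meant to find excitatory synapses in recordings of neuronal spikes. They also rise when one cell's firing predicts another's silence, so unconnected pairs can crowd the top of the list unless the direction of the relationship is considered.

Plant breeders face something comparable. Arabidopsis families that look least stunted by Verticillium can be the most colonised, probably because speed of development affects both traits. In each case, an incidental property helps to decide the ranking.

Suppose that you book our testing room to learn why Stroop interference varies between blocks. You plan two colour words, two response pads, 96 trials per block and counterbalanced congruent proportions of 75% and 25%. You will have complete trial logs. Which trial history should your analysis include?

Your ranking of blocks also has an incidental input, corresponding to anticorrelation or development speed. A word often needs the response it last received, and this speeds congruent trials more in one block and incongruent trials more in the other. With your design, the resulting interaction is about as large as the matching benefit itself, and could be mistaken for control.

We recommend tracking each word's own latest occurrence, because retrieval can span trials that a previous-trial covariate ignores. It can explain the whole interaction, but outcomes vary among laboratories, so verify it in your data. Code response match as ±0.5 within participant and block before cleaning. Then exclude first appearances and trials with current, preceding or last-occurrence errors, and report the interaction and its confidence interval before and after adding match.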